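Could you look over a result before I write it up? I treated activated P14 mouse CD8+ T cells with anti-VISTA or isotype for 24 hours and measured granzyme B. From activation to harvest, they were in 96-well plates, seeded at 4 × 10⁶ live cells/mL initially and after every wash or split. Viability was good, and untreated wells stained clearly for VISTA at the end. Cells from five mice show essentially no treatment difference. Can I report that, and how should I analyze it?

Yes, you can. A null result like this becomes misleading when mouse CD8+ cells have been reseeded below roughly 3 × 10⁶/mL, which removes surface VISTA within a day. Yours were always seeded at 4 × 10⁶/mL, and your final stain confirms that the target was there. Go ahead with the ordinary analysis. Average any technical replicates, pair antibody and isotype values by mouse, and give the mean difference with its 95% confidence interval. Report no detectable effect on granzyme B at this dose and duration. Your culture procedure needs no change.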